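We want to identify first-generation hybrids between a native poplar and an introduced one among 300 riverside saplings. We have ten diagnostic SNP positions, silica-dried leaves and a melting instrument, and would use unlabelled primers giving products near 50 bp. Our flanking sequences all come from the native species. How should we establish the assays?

You will be detecting two kinds of sequence with tools tailored to one. Whenever recognition is unequal, the favoured kind takes more than its share of the signal. In mixed malaria infections, staining probes can miss parasites, possibly because folded RNA keeps them out, and so exaggerate the better-stained species.

For you, the favoured sequence would be the native chromosome. If the introduced one differs beneath a primer, hybrids could pass as pure natives.

Protecting only the 3' ends is insufficient. Although evidence is limited, a 5' mismatch can also shift a heterozygote's curve toward the matched homozygote, probably because the other allele lags in early cycles. Use outside primers to sequence about 500 bp around each SNP in both species, and put your melting primers entirely on shared sequence. Then test two dozen diverse trees, including known hybrids. If hybrids give several shapes, repeat them and sequence their primer sites. Sequence some apparent natives too, since complete dropout would look normal, and replace every assay with a variable site.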